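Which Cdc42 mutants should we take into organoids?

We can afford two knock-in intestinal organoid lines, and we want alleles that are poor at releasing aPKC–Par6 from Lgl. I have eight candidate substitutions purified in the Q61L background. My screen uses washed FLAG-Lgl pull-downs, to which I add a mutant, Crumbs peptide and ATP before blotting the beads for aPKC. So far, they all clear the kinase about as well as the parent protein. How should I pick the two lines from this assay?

Repeat the screen on beads preloaded with Mg-ADP before you choose any allele. Your present assay could pass a completely dead mutant, because ATP by itself knocks around 80% of the kinase off washed complexes in a few minutes. They behave as if purification has emptied the active site. The cellular complex is thought to be stuck holding ADP, and getting rid of that ADP seems to be what Cdc42 and Crumbs help with.

Here is how I would run it.

1. Soak the beads in 10 µM ADP, 10 mM MgCl2, 150 mM NaCl and 20 mM Tris pH 7.4, and get them to 16 °C. I would try 10–15 minutes with no washout, though you should verify both choices.
2. Test ATP alone on loaded and unloaded beads. Loaded ones should keep most of their kinase, yet lose it when parental Cdc42 and peptide are included. A lingering quick drop calls for longer loading or more ADP.
3. Save a starting sample, add 1.4 µM Cdc42, 100 µM GTPγS and 100 µM peptide, and go straight in with 100 µM ATP. Do not let regulators sit on warm beads, or you can lose about half the complex beforehand.
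4. Stay at 16 °C, pulling samples at 2.5, 5, 10 and 15 minutes. Separate immediately, give one wash in TBS with 0.1% Tween-20, and add loading buffer.
5. Scale aPKC/FLAG to the starting sample and fit F(t) = P + (1 − P)exp(−kt), P being the plateau. Rank by k(1 − P), or early slope for sluggish curves, relative to ATP alone.

Also run no-ATP and single-regulator controls, plus AMP-PNP, which should not stand in for ATP. If everything still ties, use less peptide.

The ADP explanation comes from curve shapes, and mutant ranking has not been validated, so reproduce your two weakest candidates on a fresh preparation before ordering the edits.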